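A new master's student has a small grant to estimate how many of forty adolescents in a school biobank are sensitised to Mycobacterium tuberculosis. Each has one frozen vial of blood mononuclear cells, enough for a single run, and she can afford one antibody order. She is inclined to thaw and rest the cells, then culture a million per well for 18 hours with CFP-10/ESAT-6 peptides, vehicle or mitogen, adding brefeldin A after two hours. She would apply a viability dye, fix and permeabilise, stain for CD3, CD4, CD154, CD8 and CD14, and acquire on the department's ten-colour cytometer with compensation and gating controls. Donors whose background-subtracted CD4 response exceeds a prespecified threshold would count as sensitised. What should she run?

Brefeldin A keeps newly made CD154 from reaching the cell surface, which would undermine a surface stain. Here staining follows permeabilisation, so the trapped protein should be detectable, as should internalised CD3 and CD4, given clones that recognise fixed cells. Peptides need little processing, making two hours before the block adequate. Damage from freezing is reasonably covered by the rest, viability dye and mitogen control.

The more serious risk is that classification depends on CD154 alone, though laboratories report mixed results on how well it discriminates. Some CD4 cells express it without added antigen, at frequencies that vary between donors, while genuine CFP-10/ESAT-6 responses may amount to only a few hundredths of a percent. If a well yielded 150,000 CD4 events with a background of 0.1 percent, a true response of 0.02 percent would add 30 events to 150. Counting noise alone gives that difference a standard deviation of about 18. Subtraction cannot remove this noise, and prespecifying the threshold does not make it discriminate better. Strong responders would probably be clear, but weak responders and unsensitised donors could be confused, with each error shifting prevalence by 2.5 percentage points.

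Requiring a second marker on the same cell should lower background much more than signal. Interferon-gamma suits these antigens, accumulates under the same brefeldin treatment, and needs only a spare channel. Some sensitised donors make little of it and could be missed, but that is probably the smaller error. The actual background will remain unknown until the order is placed and vials are thawed, too late to add a reagent.

She should run the planned cultures with a bright anti-interferon-gamma antibody added to the order, giving up CD8 if cost requires it. Sensitisation should be defined beforehand on CD4 cells positive for both CD154 and interferon-gamma, for example at least ten events, three times the vehicle frequency and 0.01 percent after subtraction.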